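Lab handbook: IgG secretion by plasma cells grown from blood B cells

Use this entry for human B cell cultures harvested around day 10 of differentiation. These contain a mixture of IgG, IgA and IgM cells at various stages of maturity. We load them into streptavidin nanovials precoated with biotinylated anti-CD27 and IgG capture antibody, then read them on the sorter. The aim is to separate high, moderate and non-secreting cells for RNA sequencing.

Steps 2, 5 and 7 matter most. Ice only slows secretion, and IgG that strays onto another cell's nanovial during loading cannot be washed off.

1. Clear dead cells and debris on a density gradient, then wash and chill the rest. This gives a clean starting suspension.
2. **Block before mixing.** To 250,000 cells in 50 µL, add 1.4 µg of anti-IgG in 5 µL, giving about 25 µg/mL. It traps stray IgG that would make non-secretors appear positive. Use the unconjugated stock, since biotin could tether it to the nanovials.
3. Transfer the cells, unwashed, to about 350,000 concentrated nanovials. Pipette through the whole pellet for 30 seconds on ice to spread them evenly.
4. Top up with 1 mL of cold, biotin-free medium. Leave the tube still on ice for an hour so cells can attach.
5. **Remove the blocker while cold.** Pour onto a 20 µm strainer and rinse twice with 1 mL of cold buffer. Loose cells would add background, and remaining blocker would reduce true signal.
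6. Flip the strainer and flush with 2 mL into a tube precoated with buffer to limit sticking. Pellet at 300 × g for five minutes at 4 °C.
7. **Keep capture short.** Rotate in warm medium without blocker at 10 rpm and 37 °C for 30 minutes. Going longer can fill the capture sites and merge the high and moderate groups, so run a time course before changing this.
8. Stain on ice for IgG and for surface IgM and IgA. The IgM and IgA cells serve as negatives. Compare them and the empty nanovials with nanovials that never met cells. Their 90th percentile is a usable gate, though it admits a tenth of them.

Support for this dose is limited. With each new cell source, especially thawed stocks, include an unblocked tube and confirm that blocking lowers the negatives without dimming the bright cells.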